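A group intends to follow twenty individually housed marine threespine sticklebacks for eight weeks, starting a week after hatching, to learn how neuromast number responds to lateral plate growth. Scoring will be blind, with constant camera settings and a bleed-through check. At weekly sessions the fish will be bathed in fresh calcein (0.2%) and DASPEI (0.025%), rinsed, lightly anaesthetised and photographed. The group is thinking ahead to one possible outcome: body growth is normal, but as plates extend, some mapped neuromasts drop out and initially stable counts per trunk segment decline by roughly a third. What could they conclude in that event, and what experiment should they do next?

A neuromast that disappears from these photographs has stopped showing DASPEI fluorescence, which is not quite the same as being gone. Blind scoring and constant settings exclude observer expectation and camera drift. Mapping individual organs and counting per segment exclude simple spreading as the fish grows, and normal growth argues against general illness.

Each part of the session can do something more local, however. Calcein binds calcium, and hair cells need calcium to maintain the tip links on which dye uptake partly depends. The anaesthetic can also dampen hair cell activity. Still, both are present during the early, stable counts, and anaesthesia follows staining, so a simple acute effect fits poorly. Calcein accumulating in bone might outshine nearby organs, though the bleed-through check makes spectral confusion less likely. Growing plates could nevertheless shield neuromasts from the dye or the camera.

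DASPEI raises a harder problem. It concentrates in the mitochondria of the very cells being counted, and is then illuminated, week after week, at a fairly high dose. Fresh solutions and rinsing do not prevent toxicity or light damage from dye already inside. Hair cells regenerate, so early counts could hold before repeated injury overtakes repair, all without slowing body growth. Results differ between labs, though, on whether repeated DASPEI staining makes labelling unreliable. Because every fish gains plates and staining sessions together, cumulative damage could look just like a response to bone. Losses confined to advancing plate edges would favour a plate effect, but those are also the sites where calcein is deposited.

The group could conclude only that fewer neuromasts are detectable as repeatedly stained fish develop plates. Before manipulating plate growth, they should rear siblings with either weekly staining or identical handling without dyes, then fix both at the starting and final ages and count neuromasts with a hair cell antibody in cleared tissue, staining bone afterwards. A decline only in stained fish would implicate the labelling, and no decline in either would mean the organs had merely become undetectable. A similar decline in both would establish developmental loss and justify testing whether plates cause it.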